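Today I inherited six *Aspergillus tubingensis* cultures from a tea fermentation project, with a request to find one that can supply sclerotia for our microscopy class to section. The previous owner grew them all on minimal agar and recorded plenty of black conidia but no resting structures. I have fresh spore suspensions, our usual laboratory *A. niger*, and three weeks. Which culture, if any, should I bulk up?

I cannot reject any yet. Laboratory *A. niger* looks equally barren until it grows on malt extract agar containing 1% (v/v) Triton X-100, where sclerotia become plentiful. The same detergent in minimal or complete agar does not work, so I need new plates. I will spread 25–100 conidia on each, incubate at 30°C, and search colony edges on days 6 and 14. Transfer to another species needs validating, so I will run *A. niger* as my positive control and try the six at 0, 0.05, 0.1, 0.5 and 1%.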